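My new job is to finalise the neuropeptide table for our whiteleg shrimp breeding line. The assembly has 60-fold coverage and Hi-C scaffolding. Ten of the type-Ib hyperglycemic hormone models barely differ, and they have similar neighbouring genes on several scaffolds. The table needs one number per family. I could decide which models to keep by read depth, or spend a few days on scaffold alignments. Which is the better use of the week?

The neighbours recur along with the gene, so whatever is repeated is bigger than the thing I'm counting. Uncollapsed haplotypes can look like that. So can a large element inserted at many sites, which adds one copy of each of its genes per insertion without any of them duplicating independently.

Depth would help with the first possibility, since separated alleles should have about half coverage. But real insertions have full coverage, and I'd happily keep all ten. Whiteleg shrimp is known to carry a nimavirus with a type-Ib gene aboard, convincing enough to be annotated as the host's. It appears able to more than double the count, although that comes from one assembly and our line may differ.

Alignments it is. These ten could be one viral gene, whatever their introns and motifs, and I need to name and count the surrounding unit first. I'll collect BLASTN matches to the shared region and walk a consensus outward until the termini appear, expecting around 280 kb if it's that virus. After checking for viral genes, I'll divide the nonoverlapping length it matches by its own length, and cross-check against half the number of element-host junctions. A figure near ten would be suggestive, but I'll still place each model individually. Those inside the virus get their own row, and I'll use depth on the rest.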